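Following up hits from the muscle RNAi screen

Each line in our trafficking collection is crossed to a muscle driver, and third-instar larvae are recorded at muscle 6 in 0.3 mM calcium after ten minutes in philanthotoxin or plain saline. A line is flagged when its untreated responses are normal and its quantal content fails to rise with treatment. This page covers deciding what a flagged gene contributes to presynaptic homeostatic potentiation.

The customary move is to call the gene necessary for induction, but potentiation can be induced normally and remain invisible at 0.3 mM. Muscle specificity and a normal baseline do not exclude this.

1. Always rerun knockdown and control, treated and untreated, at 1.5 mM calcium, because even a total block may disappear. Keep magnesium constant to isolate calcium, and use two-electrode voltage clamp to avoid nonlinear summation.
2. Obtain quantal content from mean evoked divided by mean miniature amplitude. Compare within genotype and concentration, since baseline release may now be reduced.
3. When results disagree, test 0.5, 0.7 and 1.0 mM, because recovery can be sudden.
4. Treat at 0.3 mM and record immediately at 1.5 mM, leaving little time for new induction. Full compensation supports intact induction.
5. Check both concentrations in a GluRIIA background, where induction occurs before dissection.
6. Log recovery with intact induction as "calcium-sensitive expression." Log failure throughout, with working controls, as "required across the tested range, stage unknown." Either can occur, so test every hit.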